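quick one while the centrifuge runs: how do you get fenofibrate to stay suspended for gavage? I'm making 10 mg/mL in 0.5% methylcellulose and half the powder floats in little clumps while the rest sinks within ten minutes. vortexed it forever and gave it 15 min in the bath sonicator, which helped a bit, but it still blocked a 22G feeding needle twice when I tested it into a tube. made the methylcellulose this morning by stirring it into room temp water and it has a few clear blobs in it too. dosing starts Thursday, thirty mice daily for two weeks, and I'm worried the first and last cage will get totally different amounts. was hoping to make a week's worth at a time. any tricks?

Your methylcellulose probably isn't fully hydrated, and the fenofibrate isn't wetting. Disperse fresh methylcellulose in a third of the water at 80°C, add the rest ice cold, and stir overnight at 4°C. Add 0.1 to 0.2% Tween 80, including for controls.

Grind the fenofibrate in a mortar, work in a few drops of vehicle to make a smooth paste, then dilute gradually. Some settling is normal, so stir throughout dosing, draw each dose just before giving it, and use a 20G needle. If it still settles quickly, try 1% methylcellulose.

Make vehicle weekly, but suspension daily unless you have stability data. Preweighing the powder saves time. Before Thursday, do a mock run and compare first, middle and last doses, diluted about 1:1000 in methanol, at 287 nm against a vehicle blank.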